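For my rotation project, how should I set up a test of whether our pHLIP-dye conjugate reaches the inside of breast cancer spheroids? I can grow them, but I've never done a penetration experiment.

I'd label live spheroids, then cut cryosections and measure fluorescence against depth. Confocal imaging of intact spheroids loses signal beyond roughly 50 to 100 µm, which can look just like poor penetration.

Grow compact spheroids of about 500 µm, big enough to acidify but with little necrosis, and start with 2 µM conjugate in low-serum medium at normal pH for 1, 6 and 24 hours. Use about eight per condition. Include unlabelled spheroids, free dye and a non-inserting peptide such as K-pHLIP carrying the same dye. First check your stock on monolayers, where pH 6.2 should give more signal than pH 7.4.

Rinse briefly and consistently, since pHLIP can wash out at neutral pH. Fix in 4% PFA for an hour, sink in 30% sucrose, embed in OCT and cut 10 µm sections. Stain with DAPI and skip detergent. Embedding several spheroids at the same level makes them much easier to find.

Image the widest section of each with identical settings, plot background-subtracted intensity from edge to centre in 20 µm bins in Fiji, and repeat with three independent batches.

By 24 hours you may see a moderate rim of adsorbed peptide, a dip, then a brighter core where acidity retains it, so don't read the first drop as the penetration limit. This may vary with your line and pHLIP variant, so check that the control labels only the rim.

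Brightness reflects both access and acidity, so a dark centre alone doesn't prove exclusion. A parallel set labelled at pH 6.5 helps, because a centre that stays dark then suggests poor access. If the centre is bright, check for fragmented nuclei, as dead cores can trap peptide.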